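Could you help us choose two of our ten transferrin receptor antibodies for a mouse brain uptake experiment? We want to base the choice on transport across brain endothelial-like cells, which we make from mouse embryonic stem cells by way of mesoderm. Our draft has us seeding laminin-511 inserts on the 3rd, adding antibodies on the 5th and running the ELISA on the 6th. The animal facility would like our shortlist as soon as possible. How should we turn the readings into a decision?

Move the antibody dosing to the 10th or 11th, and promise the shortlist only after the ELISA that follows. A two-day wait suits many human iPSC models, but your cells need about a week. On the 5th, antibody would slip between cells regardless of receptor binding, and you could send the wrong pair into mice.

Change the coating too. Collagen IV/fibronectin should give you roughly double the resistance of laminin-511.

**Build the barrier.** Coat 12-well PET inserts (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Strain the cells and seed 1 × 10⁶ per cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Underneath, use a 1:1 mixture of endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 there at seeding.

**Let it mature.** Replace the medium every day, keeping retinoic acid in. Subtract blank resistance from each reading and multiply by area. Expect only 100–150 Ω·cm² around the 6th, which is no reason to discard the plate, and 350–400 around the 10th. Dose when your curve levels off, five to ten days after seeding, using only inserts at or above 300 Ω·cm².

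**Measure transport.** Run the candidates alongside a non-binding IgG and coated cell-free filters. Divide the receiver accumulation rate by area and donor concentration to get Papp, then calculate 1/Pe = 1/Papp − 1/Pblank. Fluorescein on spare inserts should give a Pe around 2 × 10⁻⁵ cm/min.

**Choose.** Advance the two antibodies that most consistently exceed the control IgG across independent differentiations. The cells have mixed endothelial and epithelial traits, so the mice remain the real test.

The evidence for this timing and coating comes from a single line. If yours is untested, chart its resistance first, with some inserts on laminin-211 for comparison.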